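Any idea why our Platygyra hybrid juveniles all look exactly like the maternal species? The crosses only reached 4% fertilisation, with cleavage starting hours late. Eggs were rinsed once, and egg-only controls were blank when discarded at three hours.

Most likely they are selfed. One rinse leaves sperm from the mother's own bundles, and Platygyra selfing is typically low and can start hours late, so your controls were probably discarded too early to show it.

Stray sperm from another colony of the maternal species comes next, though that would usually give cleavage on time. They could also be true hybrids, since young Platygyra are hard to distinguish.

To find out, genotype both parents and about 20 juveniles at nuclear markers that separate the parents. Selfed juveniles carry only maternal alleles, contaminants carry some alleles from neither parent, and hybrids carry a paternal allele at every locus.

For the next spawning, I'd make these changes.

- Separate bundles promptly and wash eggs four or five times in sperm-free seawater, using separate equipment for each colony.
- Run egg-only and self-sperm controls for every mother, scoring them alongside the crosses at three hours, six to eight hours and the next morning.
- Include conspecific crosses to prove that both eggs and sperm are good.
- Cross several pairs in both directions at about a million sperm per mL, within two hours of spawning.

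If conspecific crosses work but hybrid crosses never beat the controls, those pairs are probably incompatible. A few percent fertilisation can still be all selfing even when controls are blank, so genotype those larvae before calling them hybrids. Keep the current juveniles, labelled as unconfirmed, until the genotypes are back.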